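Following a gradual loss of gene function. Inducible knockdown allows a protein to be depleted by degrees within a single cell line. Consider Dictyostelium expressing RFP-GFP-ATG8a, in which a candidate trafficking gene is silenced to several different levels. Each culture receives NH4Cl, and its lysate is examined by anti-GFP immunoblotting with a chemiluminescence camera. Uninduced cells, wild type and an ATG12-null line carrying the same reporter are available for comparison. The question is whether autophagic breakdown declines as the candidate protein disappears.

A graded response can be seen only if the measured fragment is one the cells actually accumulate. Experience with single GFP fusions suggests looking at 27 kDa. With this double tag, however, ammonium chloride-treated amoebae can remove ATG8a and retain RFP-GFP as one protein of about 54 kDa, releasing no detectable GFP alone. A plot of free GFP against depletion would then lie flat along the baseline, even for an important gene. The linked pair should therefore be counted as the product.

1. Once depletion is established, apply 100 mM NH4Cl for two hours and then again for two more, to slow digestion in lysosomes. Treat the reference lines identically and reserve untreated portions.
2. Add up the masses of the tags, linkers and ATG8a. Retain everything between 20 and 100 kDa on the membrane, as cutting out a strip for a loading control could remove the product.
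3. Establish what each band contains. The roughly 70 kDa precursor binds antibodies to GFP, RFP and ATG8a, whereas the 54 kDa product binds only the first two.
4. Obtain background-corrected anti-GFP intensities for the product, P, and the full-length precursor, F. Plot P / (P + F) against the extent of depletion.
5. If free GFP, G, is present and diminished in the ATG12-null control, use (P + G) / (P + G + F). Otherwise leave it out. An empty 27 kDa position is compatible with a working assay.
6. In live cells, score red-only puncta as a share of all red-only and yellow puncta. The trend should agree in direction with the blot.

The curve need not reach zero, since even ATG12-null cells make some autolysosomes. Its values are a suggested means of comparing cultures and are not rates. Support for the 54 kDa pattern is narrow, covering one reporter under one regimen, so first confirm that this band is stronger in wild type than in the null line.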